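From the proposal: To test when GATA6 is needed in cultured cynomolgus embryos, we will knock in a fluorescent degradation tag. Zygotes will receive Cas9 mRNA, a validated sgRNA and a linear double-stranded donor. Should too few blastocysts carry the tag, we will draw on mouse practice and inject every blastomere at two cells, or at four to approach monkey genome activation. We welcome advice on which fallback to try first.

Review: Both fallbacks assume that a favourable window in one animal can be located in another by lining up developmental landmarks. But a landmark may merely coincide with whatever makes the window favourable, and events that coincide in one species can come apart in the next.

Here the landmarks are cell number and genome activation, and neither recovers the mouse benefit. Cynomolgus knock-in drops sharply from the zygote to two cells, and again at four. The evidence is confined to a single locus and the cause is untested, though cleaving monkey embryos may lack the long G2 and open chromatin of the mouse 2-cell stage. The contingency would probably make a poor yield poorer, and might persuade you to abandon a usable construct.

I would keep injecting at the two-pronuclear stage and make transient POLQ knockdown the fallback, since it restrains an end-joining pathway that competes with homology-directed repair. Supplement the mix with 100 ng/µl CasRx mRNA and three or four POLQ guides, each at 50 ng/µl. Something like half as many positives again is a reasonable hope, depending on the locus. Divide each collection between POLQ and control guides for at least three rounds, verify that the transcript falls, and report positive blastocysts per injected embryo so that any toxicity is counted.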